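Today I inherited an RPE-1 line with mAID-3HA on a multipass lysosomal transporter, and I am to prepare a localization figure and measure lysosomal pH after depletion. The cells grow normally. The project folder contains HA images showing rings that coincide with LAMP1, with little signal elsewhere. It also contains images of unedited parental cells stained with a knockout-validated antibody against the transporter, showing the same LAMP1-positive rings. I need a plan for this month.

The step that counts most is setting the fusion's pattern beside that of the native protein, and the folder lets me do it now. Both are lysosomal, and the fusion has no extra pool in the ER or Golgi.

A degron can hold a multipass protein back in the secretory pathway even when cells look healthy. That becomes a trap when the fusion is the only witness to location, and then I would build a second knock-in carrying just a small epitope. Here, a specific antibody has already located the untagged protein, and the fusion agrees. I will proceed with the line I have.

First, I will confirm the insertion by junction PCR and sequencing, and check that no untagged allele remains to mask depletion.

Second, I will repeat the HA and LAMP1 co-stain for the figure. For each cell, I will subtract background and divide the HA signal inside the LAMP1 mask by total HA signal. The parental antibody images will go in the adjacent panel.

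Third, I will blot an auxin time course and choose the earliest point at which the protein is essentially gone, so that secondary effects have little time to develop.

Fourth, I will measure pH with a calibrated ratiometric probe in tagged and parental cells, each with auxin or vehicle. Untreated tagged cells will reveal any baseline shift from the fusion, and treated parental cells will reveal effects of auxin itself.

Finally, if the pH changes, I will test whether a degron-free copy restores it and whether an independent knockdown reproduces the change.

I can report the transporter as lysosomal and use this one line for both jobs. I will thaw the cells tomorrow.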